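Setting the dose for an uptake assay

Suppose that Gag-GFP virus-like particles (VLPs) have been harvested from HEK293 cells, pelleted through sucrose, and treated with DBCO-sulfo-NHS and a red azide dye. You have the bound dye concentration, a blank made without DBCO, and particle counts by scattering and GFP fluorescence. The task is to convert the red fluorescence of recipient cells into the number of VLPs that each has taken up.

First test whether co-purified extracellular vesicles (EVs) explain the dye. Although they bud from the same cells, they can take nearly all of it, leaving perhaps one VLP in twenty detectably labelled.

Calculate the EV fraction, f = 1 − VLPs/total, and blank-corrected dyes per particle, M. Label mock-transfection EVs, matching culture history, EV concentration and chemistry, to obtain their dyes per particle, E. Assuming these resemble your EVs, each VLP averages (M − fE)/(1 − f) dyes. If this is within error of zero and two-colour imaging agrees, red fluorescence cannot count internalised VLPs.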